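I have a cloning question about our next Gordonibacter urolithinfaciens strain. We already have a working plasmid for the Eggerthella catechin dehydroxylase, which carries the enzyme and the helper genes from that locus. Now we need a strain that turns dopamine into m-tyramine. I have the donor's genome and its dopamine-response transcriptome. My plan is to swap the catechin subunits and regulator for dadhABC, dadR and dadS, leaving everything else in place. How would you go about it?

Replace the whole catechin insert with the whole dopamine cluster, meaning dadhA–I plus dadR and dadS. The catechin helpers cannot stand in for dadhD–H, all five of which this enzyme requires. Use your transcriptome to place the primers outside the full stretch of induced neighbors, and keep both regulators. Do not filter by predicted function, since the helicase-domain and hypothetical genes are essential while the predicted membrane anchor is optional. That detailed picture rests on one locus and one host, so verify your strain's product by LC–MS/MS before any trimming.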